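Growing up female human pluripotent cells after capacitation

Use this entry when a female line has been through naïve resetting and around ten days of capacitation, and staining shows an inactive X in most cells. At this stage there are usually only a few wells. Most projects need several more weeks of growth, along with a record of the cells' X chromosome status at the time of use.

Mixed staining patterns arise in these cultures because some cells gradually lose the inactivation they have just acquired. The pace of this erosion depends on the expansion medium, so steps 2 and 6 deserve the most care.

1. **Secure the starting point.** Cryopreserve cells and save RNA and fixed coverslips as capacitation ends. Later readings are judged against these.
2. **Switch to E8.** Use Geltrex, 5% oxygen and daily feeds. XAF (XAV939, Activin A, FGF2) looks like the natural continuation because it keeps Wnt inhibited, but it can leave a culture without XIST in under two months, when E8 cultures still express it. The responsible component is unidentified.
3. **Passage routinely.** Detach with 0.5 mM EDTA or TrypLE, and aid survival with 10 µM ROCK inhibitor for 24 hours. Any influence on erosion is unknown.
4. **Measure XIST by qPCR every few passages.** A drop from baseline is a warning. Expression alone cannot establish silencing, as the naïve state also has it.
5. **Examine individual nuclei.** Pair H3K27me3 immunostaining with XIST and XACT RNA-FISH at baseline, about three weeks and harvest. Karyotyping cannot reveal erosion.
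6. **Read the markers jointly.** Colocalized XIST and H3K27me3 signify an inactive X. Absence of both, plus biallelic XACT, signifies erosion. Never discard cells on XACT alone, because it can outlast inactivation and its bulk level can fall as erosion spreads.
7. **Finish promptly.** E8 neither stops erosion indefinitely nor undoes it. Go back to frozen stock if successive counts worsen.
8. **Verify genes used in dosage work.** Use nascent RNA-FISH or single-cell allelic expression, since domains do not prove that a given gene is silent and inactivation may be skewed.

This guidance has a narrow evidence base. Validate a new line or medium by following portions of one capacitated batch side by side. Projects requiring intact imprints need another route, because resetting removes most and capacitation does not replace them.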